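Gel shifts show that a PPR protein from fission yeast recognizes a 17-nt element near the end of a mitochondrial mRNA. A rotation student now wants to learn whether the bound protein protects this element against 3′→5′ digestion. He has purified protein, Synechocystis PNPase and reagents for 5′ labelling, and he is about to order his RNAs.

**1. Where should he end the RNA?**

He should end it 0–1 nt past the element, leaving a 3′ hydroxyl.

**2. Why not give PNPase room to load?**

Once moving, it may push the protein off, even from a tail of roughly 8 nt. Tailed RNA suits later boundary mapping with Dis3. This effect is thinly documented and inconsistent across labs, so he should check a tailed version too.

**3. What counts as protection?**

Full-length survival, relative to protein without enzyme, should climb with dose. Substituting BSA or nonbinding RNA should abolish it.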